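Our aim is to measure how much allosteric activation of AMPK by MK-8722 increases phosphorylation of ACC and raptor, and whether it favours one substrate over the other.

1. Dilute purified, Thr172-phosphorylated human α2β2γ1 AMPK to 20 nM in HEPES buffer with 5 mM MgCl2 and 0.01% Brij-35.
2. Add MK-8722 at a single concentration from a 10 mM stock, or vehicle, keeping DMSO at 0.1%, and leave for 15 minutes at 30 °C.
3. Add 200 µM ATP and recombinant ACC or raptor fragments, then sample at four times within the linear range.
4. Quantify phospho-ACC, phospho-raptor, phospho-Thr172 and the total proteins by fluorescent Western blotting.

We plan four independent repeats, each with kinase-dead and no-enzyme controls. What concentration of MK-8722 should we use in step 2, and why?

With only one concentration, I want the activator site essentially full, so that any difference between ACC and raptor reflects the activated kinase and is insensitive to small dosing errors. MK-8722 binds between the kinase domain and the carbohydrate-binding module of the β subunit. It activates β2 complexes less potently than β1 complexes, but I would still expect half-maximal activation at tens of nanomolar. The 20 nM enzyme could deplete a dose in that range, whereas depletion becomes negligible at micromolar levels.

That suggests 1 µM might do, but I doubt every molecule in the preparation binds equally well. Thr172 phosphorylation tells me nothing about β Ser108, whose phosphorylation can strengthen binding at this site. A marginal dose could preferentially activate the most responsive complexes, and their share could shift through autophosphorylation once ATP arrives. The Brij-35 is also near its critical micelle concentration and may hold some of this hydrophobic compound. Both considerations favour a generous excess.

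Could a high dose mislead me? There are no other kinases or cellular pathways to affect in a purified reaction. Protection of Thr172 from dephosphorylation should not masquerade as allosteric activation, because no phosphatase is added and the phospho-Thr172 blot would reveal a change. Any complexes lacking that phosphate could be stimulated too, but I expect them to contribute little beside the phosphorylated enzyme. Compound aggregation becomes more plausible at tens of micromolar, although the detergent reduces that risk.

I also see no problem in comparing substrates detected by different antibodies. Each rate is divided by its own vehicle rate, so antibody sensitivity cancels, and sampling within the linear range prevents substrate exhaustion from compressing the stronger response. The remaining constraint is the solvent, since a 10 mM stock at 0.1% DMSO allows at most 10 µM. That is roughly a hundred times the expected half-maximal concentration or more, and I am fairly confident it is saturating.

I would use 10 µM MK-8722, a 1:1,000 dilution of the stock, making up the step 3 additions so that it stays at 10 µM in the final reaction.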